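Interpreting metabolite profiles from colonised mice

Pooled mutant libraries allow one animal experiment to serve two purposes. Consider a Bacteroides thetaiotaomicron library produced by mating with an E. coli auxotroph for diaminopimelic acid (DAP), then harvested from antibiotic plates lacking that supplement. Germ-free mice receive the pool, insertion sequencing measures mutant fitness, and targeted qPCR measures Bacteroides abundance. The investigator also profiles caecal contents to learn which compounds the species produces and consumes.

Such attribution first requires a search for the donor. E. coli can survive selection, though how often is unknown, and alter gut chemistry while remaining invisible to Bacteroides qPCR. Incubate samples of the final inoculum aerobically on agar with and without DAP, where the anaerobic recipient cannot grow. Whatever the outcome, examine caecal DNA by shotgun sequencing or E. coli qPCR against blank, germ-free and donor-spiked controls. Verify signals with donor markers and culture. Where donor is present, metabolic changes may belong to either species or their interaction, and need reproducing with a donor-free inoculum.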